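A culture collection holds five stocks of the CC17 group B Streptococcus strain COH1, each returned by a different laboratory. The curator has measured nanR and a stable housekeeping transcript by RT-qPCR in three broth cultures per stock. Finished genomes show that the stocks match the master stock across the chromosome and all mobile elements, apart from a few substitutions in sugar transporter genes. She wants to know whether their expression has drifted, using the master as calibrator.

A reaction starting with N copies reaches threshold T when N × 2^Cq = T, assuming full efficiency. Thus N is proportional to 2^(−Cq). Subtracting the housekeeping Cq from the nanR Cq gives ΔCq and removes differences in input. Subtracting the master's mean ΔCq gives ΔΔCq, so relative expression is R = 2^(−ΔΔCq).

Now write expression as B × M, where M is the contribution of methylation and B covers everything else. Then R = (B_stock/B_master) × (M_stock/M_master).

The second factor matters when a calibrator and its samples have different active restriction-modification systems. About 91% of CC17 isolates carry SagCOH1II, which destroys incoming DNA and increases nanR transcription through methylation. BM110 lacks it, making that strain both easy to transform and as low in nanR as a deletion mutant, despite the lineage's clonality.

The curator's finished genomes differ only in transporter genes. Every stock therefore shares the master's systems and the site upstream of nanR, and the second factor reduces to one. She should keep her calibrator, confirm amplification efficiencies, and report R for each stock with a confidence interval calculated from the replicate cultures.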